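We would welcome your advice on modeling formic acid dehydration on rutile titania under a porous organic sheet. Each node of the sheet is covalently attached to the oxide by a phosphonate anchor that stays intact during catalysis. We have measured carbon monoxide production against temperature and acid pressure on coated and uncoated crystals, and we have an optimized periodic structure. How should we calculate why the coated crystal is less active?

A standard pathway calculation will serve you well. Covered catalysts need extra care when the cover is weakly bound and its lateral position during reaction is unknown. Barriers then depend on whether it is allowed to slide, so one carries both a free and a laterally pinned version through the kinetics. Your sheet is anchored at every node, which settles its position and makes that comparison unnecessary.

1. Construct each intermediate from your optimized structure, with the anchors included. Relax the sheet, adsorbates and upper oxide layers, holding only the bottom of the slab fixed. The anchors will keep the sheet in place while it flexes.
2. Connect the intermediates with nudged elastic band calculations at the coverages expected during catalysis. Confirm the saddle points by vibrational analysis.
3. Follow formic acid inward through the pores, and follow water and carbon monoxide outward. Energies on either side of a pore say little about the barrier inside it.
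4. Repeat the surface chemistry on uncoated titania with the same settings, so that differences can be assigned to the coating.
5. Turn free energy barriers into constants with k = (k_BT/h) exp(−ΔG‡/k_BT), accounting for gas pressure and area per site. Solve the kinetics for the coated and uncoated surfaces.
6. Identify the controlling steps by changing each forward and reverse pair by the same factor, which leaves equilibrium untouched. To see whether water accumulates, estimate its coverage by dividing its production rate per site by its escape constant.
7. Check the predicted pressure dependence and apparent activation energies against your measurements. Give these trends more weight than absolute rates, which are very sensitive to DFT errors.

The sensitivity test should indicate whether the lost activity comes from slow access, altered surface chemistry or retained product.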